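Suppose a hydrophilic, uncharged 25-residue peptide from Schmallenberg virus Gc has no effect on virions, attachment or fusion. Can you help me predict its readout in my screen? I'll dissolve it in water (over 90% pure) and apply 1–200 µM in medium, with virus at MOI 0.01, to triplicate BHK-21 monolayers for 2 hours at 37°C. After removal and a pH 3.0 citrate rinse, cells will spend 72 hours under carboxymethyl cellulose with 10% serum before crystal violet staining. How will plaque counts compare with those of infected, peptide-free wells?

The top dose is what catches my eye. For a 25-residue peptide, 200 µM is roughly 0.5 mg/ml, and since plaques need healthy cells, a peptide that injured the monolayer could lower the count and pass for an antiviral.

To do that here, it would have to kill or lastingly impair cells within two hours. Peptides that act so quickly are usually cationic and amphipathic, or hydrophobic enough to enter membranes. A hydrophilic, uncharged one has little to draw it to the cell surface or into the bilayer. It also adds only about 0.2 mOsm to medium of roughly 300 mOsm, and with no basic side chains it should carry little trifluoroacetate from purification, well within what the medium can buffer. The peptide is then removed, so the plaques develop over 72 hours in serum-containing medium without it. Toxicity is therefore unlikely to shift your counts.

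With virions, attachment and fusion unaffected, the same number of infectious particles should enter cells during the two hours whether or not peptide is present. The citrate rinse inactivates virus left outside, and any stress it causes is shared by the peptide-free wells. Under the carboxymethyl cellulose, each successful infection will then spread locally at its usual rate, leaving a clear patch in the violet monolayer.

You should expect plaque counts of about 100% of the infected, peptide-free control at every concentration from 1 to 200 µM. The triplicates will show ordinary counting and pipetting scatter, but the dose-response curve will be flat, with no IC50 to fit. Plaques should be of similar size throughout, and the cell sheet between them should stain normally. This peptide will score as inactive in your screen.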